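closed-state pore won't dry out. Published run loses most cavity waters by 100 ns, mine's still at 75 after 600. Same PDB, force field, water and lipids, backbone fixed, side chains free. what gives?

My first suspect is the fixed backbone. Dewetting can require the pore helices to move slightly together and turn hydrophobic side chains inward, and pinning them to the PDB coordinates prevents that, even with side chains free. Check the published run's restrained atoms, force constant and reference coordinates, and whether restraints stayed on in production. Even if they did, soft restraints behave differently from frozen atoms.

Next is the starting arrangement. Lipid tails entering side openings can trigger drying, and the same lipids can pack differently, so compare with their snapshots and repack if needed. Third is charge holding water in, so look for a lingering ion, different protonation states or an applied field they didn't use. Finally, drying is stochastic, and one run can simply stay stuck.

Before rerunning, apply their cavity definition and compare starting counts. If yours is much higher from the outset, you may be counting vestibule water around a gate that's already dry.

Then run three fresh 200 ns replicas as they are and three with the backbone fully released, tracking water count and Cα distances across the pore. If only the released ones dry, with the pore intact and free of lipids, it's the restraints, and if both sets do, it was chance. If neither does, remove the cavity waters and restart. Staying dry suggests a kinetic barrier, while quick refilling means your setup favours a wet pore, and it's time to ask the authors for their equilibrated coordinates and inputs.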